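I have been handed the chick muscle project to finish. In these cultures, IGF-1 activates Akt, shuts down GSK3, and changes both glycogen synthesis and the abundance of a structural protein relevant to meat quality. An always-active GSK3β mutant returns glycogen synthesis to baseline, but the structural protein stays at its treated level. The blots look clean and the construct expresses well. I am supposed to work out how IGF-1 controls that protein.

My first thought is another pathway, but the mutant replaces only GSK3β. Any relative that IGF-1 also inhibits stays off and could control this protein. I must first check whether chick muscle expresses one, since birds may lack GSK3α. With only one isoform, this concern disappears.

If there are two, I will deplete each separately, verify that the other is spared, and measure both readouts. I will also deplete Akt during treatment to see whether the protein's response weakens. Meanwhile, I can write only that GSK3β was insufficient.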